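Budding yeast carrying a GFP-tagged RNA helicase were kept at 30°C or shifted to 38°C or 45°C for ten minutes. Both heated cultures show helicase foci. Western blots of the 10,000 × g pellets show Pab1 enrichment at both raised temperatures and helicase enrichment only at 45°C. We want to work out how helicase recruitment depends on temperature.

Above background, pellet signal is roughly R × S, where R is the amount recruited and S is the fraction remaining assembled through lysis. A weak band could mean either is small. Mild-heat associations can have low S, and Pab1 reports only its own survival.

To learn about R, therefore, raise S before lysis. After stress, give half of each culture 1% formaldehyde for 1 hour on ice, then 0.1 M glycine. Fractionate both halves. If only the fixed 38°C sample exceeds its matching 30°C pellet-to-supernatant ratio, lability is likely. Evidence for this recovery is sparse, so check against foci counts.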